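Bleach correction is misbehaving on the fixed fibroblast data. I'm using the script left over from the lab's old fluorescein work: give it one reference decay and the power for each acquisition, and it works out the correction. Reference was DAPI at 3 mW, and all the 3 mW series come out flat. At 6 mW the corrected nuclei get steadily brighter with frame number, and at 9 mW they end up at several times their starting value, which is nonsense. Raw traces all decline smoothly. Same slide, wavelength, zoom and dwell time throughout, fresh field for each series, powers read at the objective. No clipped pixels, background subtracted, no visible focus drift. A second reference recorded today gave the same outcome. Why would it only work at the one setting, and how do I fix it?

Most likely the script scales bleaching with fluorescein's power dependence, roughly cubic or steeper under two-photon excitation, while fixed DAPI can bleach with the square of power or less. At 9 mW, a cubic script would correct for 27 times the reference rate when the truth may be ninefold or less. At 3 mW the scaling factor is one whatever the exponent, so only higher powers are overcorrected.

1. Fit bleaching rates to your raw 3, 6 and 9 mW traces.
2. Plot log rate against log power. The slope is your exponent, which may change with wavelength or mountant.
3. Replace the script's exponent with this and test on series excluded from the fit. If they already agree, check how the script handles power and time units.

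If the plot curves or the decays differ in shape, use a separate reference at each power. Your raw data should be fine, though heavily faded frames will remain noisy after correction.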